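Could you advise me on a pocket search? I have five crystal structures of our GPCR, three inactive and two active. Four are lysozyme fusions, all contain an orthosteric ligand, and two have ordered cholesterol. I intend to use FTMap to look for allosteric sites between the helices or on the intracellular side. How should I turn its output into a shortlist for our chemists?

Select by position in each structure's ranking. The familiar 16-cluster standard comes from soluble proteins, and you could lose around two in five real sites with it, including ones that bind potent compounds.

Cut away the lysozyme and ligands, leaving the seven-helix domain, and repair incomplete side chains. Put all five structures through FTSite as well as FTMap, since a pocket's count can double between conformations. List every pocket that makes either program's top three at least once. Where hot spots in one cavity lie within about 5 Å, center to center, pool their counts and see whether that lifts the pocket into the top three. Pooling is only lightly tested.

Then put the ligands and cholesterol back to mark their sites. Sort the other entries by count without inventing a new minimum.

Try the procedure on relatives with known modulators, relaxing the rank limit if no selected hot spot falls within 5 Å of the deleted ligand. Tell your chemists that the entries are unconfirmed, and that closed or membrane-facing pockets may be missing.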